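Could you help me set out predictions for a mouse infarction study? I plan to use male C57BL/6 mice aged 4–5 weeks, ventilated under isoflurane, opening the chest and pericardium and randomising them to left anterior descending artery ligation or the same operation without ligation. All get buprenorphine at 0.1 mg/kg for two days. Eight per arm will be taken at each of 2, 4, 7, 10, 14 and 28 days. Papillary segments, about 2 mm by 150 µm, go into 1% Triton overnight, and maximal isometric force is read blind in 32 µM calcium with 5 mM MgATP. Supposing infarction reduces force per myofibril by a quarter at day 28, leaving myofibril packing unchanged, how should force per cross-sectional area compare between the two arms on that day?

Force per cross-sectional area is essentially force per myofibril multiplied by the number of myofibrils per unit area, so the question is whether anything else separates your arms.

Thoracotomy, recovery and growth could all alter papillary force, especially as these young mice will mature considerably over four weeks. However, the shams share the surgery, open pericardium, analgesia and age. Those influences could distort a comparison of day 28 with day 2, but they should largely cancel between arms on the same day.

The assay could also mislead if one arm were incompletely activated. Calcium at 32 µM is about pCa 4.5, which is saturating, and plausible changes in calcium sensitivity would barely affect that plateau. Overnight Triton removes membrane calcium handling from the comparison, and 150 µm segments are thin enough that ATP supply is unlikely to create an appreciable difference between arms.

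I would therefore predict that maximal force per area at day 28 will be about 25% lower after infarction, or 0.75 times the day 28 sham value. For illustration, if shams give 40 mN/mm², the infarct arm should give about 30 mN/mm².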